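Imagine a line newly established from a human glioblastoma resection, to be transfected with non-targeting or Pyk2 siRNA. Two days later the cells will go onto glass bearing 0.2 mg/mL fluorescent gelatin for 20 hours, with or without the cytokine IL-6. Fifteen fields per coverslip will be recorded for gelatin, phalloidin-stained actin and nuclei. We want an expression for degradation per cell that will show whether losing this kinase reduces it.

The knockdown cells will be sitting directly on a thin coating, and that matters. In some primary human glioblastoma lines, Pyk2 siRNA makes cells pull, fold and tear it, both unstimulated and with IL-6, where the damage can make a comparison uninterpretable.

A pixel darkens when its gelatin is either digested or dragged away. For digested area D, torn gap area T and N nuclei, the usual threshold score is therefore

S = (D + T)/N.

This equals digestion per cell only when T is zero. If knockdown lowers D while raising T, S could stay level despite real inhibition. How large that bias gets has not been established, so the images must guide the analysis.

1. Look for T. Compare raw gelatin with actin in all four conditions. Digestion typically leaves spots without bright rims, whereas displaced gelatin bunches brightly beside a sharp gap. Inspect a cell-free coverslip too, and recoat if it is torn. With no folds or tears, use S.

2. If only cell-bearing coverslips are damaged, outline tears and folds blind in a few fields per condition. At the same threshold, calculate

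S′ = (dark area outside the outlines)/(nuclei outside the outlines).

S′ describes only the remaining cells, which may be the least affected, so it is not a proven correction. Record torn area and the fraction of cells excluded.

3. If S and S′ lead to the same conclusion, keep S and note the tears. If not, report both and repeat with the metalloprotease inhibitor GM6001. Provided control digestion is suppressed, surviving gaps point to T and should be excluded. Vanishing gaps could belong to D or be tears in protease-weakened gelatin.

4. If T dominates or gaps stay ambiguous, first try less time or stronger crosslinking in every condition. Reinspect, and confirm that IL-6-treated controls still digest the coating.

Where D and T remain inseparable, declare that condition unquantifiable and conclude nothing about its degradation.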